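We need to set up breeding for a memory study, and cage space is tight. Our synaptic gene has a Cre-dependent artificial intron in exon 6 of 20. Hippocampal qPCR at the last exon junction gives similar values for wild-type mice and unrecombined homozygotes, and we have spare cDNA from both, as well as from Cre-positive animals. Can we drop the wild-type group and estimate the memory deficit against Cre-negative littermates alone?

Keep the wild types, because your littermate baseline could already be impaired. The inserted donor can join exon 7 directly, discarding exon 6's tail from some messages before Cre and potentially all afterwards. Last-junction qPCR can still look normal.

Before breeding, assay the junction between that tail and exon 7. Calculate 100 × 2^(−ΔΔCt) against wild type for both assays. A shortfall at the tail junction supports skipping. Also verify that the tail's length is not divisible by three, or your knockouts might retain functional protein. Reports are mixed and prevalence is unknown, so let your own cDNA decide.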